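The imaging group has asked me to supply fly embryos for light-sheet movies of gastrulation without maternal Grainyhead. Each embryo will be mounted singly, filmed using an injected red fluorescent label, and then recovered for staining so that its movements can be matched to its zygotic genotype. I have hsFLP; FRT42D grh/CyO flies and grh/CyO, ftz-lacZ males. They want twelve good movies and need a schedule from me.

I must build the mothers over FRT42D ubi-GFP and choose GFP-negative embryos for mounting. Using ovoD would ordinarily spare me the sorting, but the common 2R chromosome is lethal over grh. The insertion probably disrupts the gene, although it has not been mapped there. I can verify the lethality by crossing the balanced stocks without heat shock and looking for the expected third of non-balancer adults.

First, I will cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males. I will warm the larvae to 37°C for one to two hours on each of two consecutive days, leaving some vials untreated.

Next, I will collect non-Curly virgins and cage them with males carrying no GFP. Wild-type males test maternal loss alone. Heterozygous males also remove zygotic function from half the clone-derived embryos.

Then I will sort live embryos before injection, using GFP and non-GFP stocks as references. Heterozygous germlines put GFP in all their eggs, so dark ones come from mutant clones. The untreated mothers should give essentially only green eggs.

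For the schedule, I need a pilot to measure the dark fraction and the fraction recovered at the right stage. Twelve divided by their product is the minimum to screen, before allowing for injection and mounting losses. Nothing removes nonrecombinant germlines, so I expect long sorting sessions.

Before genotyping any movie, I will stain a batch of dark embryos from the balancer fathers. Half should show lacZ stripes, but ftz-lacZ may go undetected without maternal grh. If the proportion is low, I will validate another marker or mark the movies as zygotic genotype unknown.

Last, I will check for second-site effects with deficiency fathers and an independent allele in the mothers, since paternal tests cannot exclude linked maternal-effect mutations. We will compare closely matched stages and report the whole range of behavior.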